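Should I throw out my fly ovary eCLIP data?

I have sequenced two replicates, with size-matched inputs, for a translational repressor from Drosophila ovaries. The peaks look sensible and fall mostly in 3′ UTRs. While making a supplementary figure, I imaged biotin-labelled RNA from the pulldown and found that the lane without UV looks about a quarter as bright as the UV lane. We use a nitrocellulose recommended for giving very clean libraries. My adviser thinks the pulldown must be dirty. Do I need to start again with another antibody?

Keep the data while you test the membrane. It is tempting to assume that all free RNA passes through nitrocellulose, but some products retain an appreciable amount. Background approaching a tenth of the UV signal is ordinary, and it occasionally exceeds a fifth. A reputation for clean libraries usually means that the product carries little RNA of its own. It can still hold more of your sample RNA than another brand, and a new antibody would not change that property.

Start with fresh pulldowns from equal amounts of crosslinked and non-crosslinked ovaries, labelled by ligating biotinylated cytidine. Split them so that one side-by-side pair goes onto your current membrane and another goes onto a different product. Take an unsaturated chemiluminescent exposure, box the region you excised for libraries, and subtract nearby background. Divide the crosslinked value by the non-crosslinked value.

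Your visual estimate would give a ratio of four. Anything below about five merits investigation, although that is not a validated cutoff. If the no-UV signal drops on the second product, the membrane is implicated. If both lanes are weak, look at UV penetration and recovery.

The decision about your dataset should rest on sequencing, because a visible no-UV smear usually does little to eCLIP enrichment. Make libraries and size-matched inputs on both products. Over a common peak set, correlate log fold-enrichments between membranes, then do the same between replicates on one membrane. Also compare how many significant peaks recur and how repetitive and abundant RNA families are enriched. Check the inputs separately for foreign reads.

If switching membranes causes no more disagreement than repeating the experiment, retention is unlikely to be shaping your peaks. The evidence for this reassurance is narrow and may not cover analyses without input normalization. In your legend, say that the transfer enriches for crosslinked RNA and leaves a product-dependent remainder.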